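Dear colleague,

You might assume that stripping sodium from plasma would shrink every mass spectrometry signal from sodium-bound amino acids. Yet some of the polar ones grow. Sodium probably suppresses their ionisation, and enough survives removal to form the ions being counted.

Pooling seawater extracts is similarly deceptive. It gathers more surfactant for a dye test, but the negatively charged kinds mask the positively charged ones, probably by pairing with them. In each case, the target's neighbours limit what is seen.

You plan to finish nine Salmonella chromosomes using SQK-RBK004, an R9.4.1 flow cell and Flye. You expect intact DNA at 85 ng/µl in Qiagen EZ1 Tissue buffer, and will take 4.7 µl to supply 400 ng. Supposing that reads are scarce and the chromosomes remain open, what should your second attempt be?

Your DNA also has neighbours, and a reaction hindered by them gains little from a bigger helping. The buffer may do to your library preparation what sodium does to ionisation. Filling the input with extract would then repeat the pooling mistake and waste another run.

I would reduce the volume first. EZ1 eluate is said to inhibit this kit above 2 µl, perhaps through sodium azide, though supporting evidence is lacking. You can probably avoid the separations that those chemists need, because about 125 ng can close a chromosome. Put 2 µl into 5.5 µl of nuclease-free water, barcode the resulting 170 ng directly, and look for 50× coverage from each isolate.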